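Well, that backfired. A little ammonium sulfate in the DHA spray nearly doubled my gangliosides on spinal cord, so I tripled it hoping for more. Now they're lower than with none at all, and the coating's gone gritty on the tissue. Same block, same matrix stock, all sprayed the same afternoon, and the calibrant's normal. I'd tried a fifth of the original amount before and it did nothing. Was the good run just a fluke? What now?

Probably not a fluke. Nothing at a fifth, a gain at the original amount and a loss at triple suggests you overshot the optimum. A little ammonium sulfate suppresses sodium and potassium adducts, but too much crystallizes out and disrupts the matrix, which fits the grit.

Go back to the original amount and bracket it on adjacent sections at 0, 0.5, 1 and 1.5 times, ideally in duplicate. Compare GM1 and GD1 in matched gray matter, and choose the middle of the range that gives good signal with a fine coating.

Flush the sprayer with water and then your spray solvent first, since leftover salt could spoil the repeat. If the original amount now comes out gritty too, clean the nozzle. Image promptly, because DHA sublimes in vacuum.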